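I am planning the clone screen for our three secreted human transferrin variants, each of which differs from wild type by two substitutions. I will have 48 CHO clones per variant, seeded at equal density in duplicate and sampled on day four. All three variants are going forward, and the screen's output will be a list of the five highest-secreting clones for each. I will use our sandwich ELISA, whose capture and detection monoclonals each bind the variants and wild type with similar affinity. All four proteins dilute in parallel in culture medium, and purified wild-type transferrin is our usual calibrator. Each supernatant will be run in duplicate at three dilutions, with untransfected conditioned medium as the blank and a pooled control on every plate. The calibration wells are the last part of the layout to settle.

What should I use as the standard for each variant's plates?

The list only compares clones making the same variant. If wild-type calibrator reads one variant slightly high or low, all 48 of its clones shift by the same factor and the top five stay the same. Since all three variants go forward, no decision depends on comparing their absolute titers.

The calibrator could matter if its curve had a different shape from the samples, because clones read at different dilutions might then swap places. But all four proteins dilute in parallel in medium, and both monoclonals bind them with similar affinity. That deals with the obvious worry that the substitutions have damaged an epitope.

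Each supernatant will probably contain several forms of transferrin, differing in iron loading and glycosylation, perhaps with some clipped or aggregated protein, and I will only count molecules that bind both antibodies and stay through the washes. Could the detected share vary by clone? Iron availability should be similar in a common medium, and by day four I expect little of the cell death that releases proteases. Glycans may differ between clones, but nothing suggests these antibodies care. In any case, a purified variant standard would apply one conversion to every clone, so it could not correct such differences. It would just bring its own errors in purity and assigned concentration.

Any transferrin from the medium or the CHO cells that the antibodies recognize will appear in the untransfected conditioned blank. Three dilutions should expose saturation in the strongest secretors, which are the ones I most need to separate. Each variant will span several plates, so plate drift could affect the ranking, but a common curve and the pooled control on every plate already cover that. Clones near fifth place may trade positions through ordinary culture variation, which no choice of standard would prevent.

I am confident that variant-specific standards would not improve the selection. I will use our usual purified wild-type transferrin on every plate for all three variants and finish the layout as planned.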